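A lipid overlay is designed to show which lipids a protein binds. The lipids are spotted on a membrane, but coating that membrane with blocking protein beforehand can erase real interactions. The bulky blocker possibly settles over the lipids before the test protein arrives.

In brain sections with aggregating alpha-synuclein, an antibody directed at the edge of the aggregate core can exaggerate protein loss from nerve terminals, possibly because its site becomes buried. An antibody to a distant site provides a check. Both assays risk confusing inaccessibility with a true negative.

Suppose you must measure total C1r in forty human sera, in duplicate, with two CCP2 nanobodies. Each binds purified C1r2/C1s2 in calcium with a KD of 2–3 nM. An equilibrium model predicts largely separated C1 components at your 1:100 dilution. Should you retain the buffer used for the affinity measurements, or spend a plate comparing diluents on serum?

The target starts inside a larger structure, and only a calculation says that it comes out. Whatever stays enclosed may go uncounted, however good the probe.

| Part | Overlay | Brain section | ELISA |
|---|---|---|---|
| Site | Lipid head group | Core's edge | CCP2 |
| Suspected obstacle | Blocker | Aggregation | Assembled C1 |
| False conclusion | No binding | Empty terminals | Little C1r |

Unlike the blocker, this obstacle is already in the sample, so it must be dismantled.

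Spend the plate. These nanobodies can give little or no serum signal at 1:100, even without added calcium, probably because C1 persists and hides their epitopes. The affinity measurements offer no assurance, since they omit C1q. C1 requires calcium, so prepare PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA. Compare it with your original buffer on both serum and purified C1r, capturing for two hours at 37 °C. Unmasking should raise only the serum signal. Then use the EDTA buffer for all sera and standards.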